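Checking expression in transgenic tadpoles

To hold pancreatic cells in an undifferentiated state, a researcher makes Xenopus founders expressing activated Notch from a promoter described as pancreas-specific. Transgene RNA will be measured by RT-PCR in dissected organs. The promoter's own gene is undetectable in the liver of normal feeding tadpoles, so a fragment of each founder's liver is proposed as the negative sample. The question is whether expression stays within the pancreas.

Make nontransgenic siblings the negatives, and treat liver and other Notch-responsive foregut organs as candidates. A cargo that maintains progenitors may preserve cells that normally use the promoter only fleetingly, so silence in older wild-type liver settles nothing. This appears to explain why Pdx1-driven FGF10 often deforms mouse lung, sometimes in a single lobe. For frogs it remains a possibility to test. Look for faint endogenous expression in the organ buds, assay every subdivision separately in each founder, localize positives by in situ hybridization, and check for recurrence across founders.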